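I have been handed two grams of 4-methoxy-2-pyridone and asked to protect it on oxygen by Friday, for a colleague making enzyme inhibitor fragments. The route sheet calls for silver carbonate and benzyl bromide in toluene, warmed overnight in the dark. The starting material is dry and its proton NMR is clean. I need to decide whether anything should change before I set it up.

When does silver mislead? With chloromethyl ethyl ether, methoxy pyridones can alkylate entirely on nitrogen, and that isomer may colour with LDA yet fail to add to ketones. There I would use diisopropylethylamine in DMF to favour oxygen. The suspected, unproven cause is the chloromethyl ether's oxocarbenium character and labile acetal products.

My reagent, though, is benzyl bromide, an ordinary alkyl halide, so silver in a non-polar solvent should favour oxygen as usual. I will follow the sheet, filter off the silver salts, purify the product and record the routine NMR spectra.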